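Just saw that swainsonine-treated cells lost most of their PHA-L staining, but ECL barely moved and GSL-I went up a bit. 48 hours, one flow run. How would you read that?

That looks like swainsonine working as expected. It inhibits Golgi mannosidase II, so cells make hybrid N-glycans and lose the beta-1,6 branch that PHA-L needs. Hybrids can still carry galactose on their one processed arm, and ECL also sees O-glycans and glycolipids, so steady ECL fits well.

I wouldn't interpret the GSL-I rise yet. A small shift in one run could easily be staining variation, larger cells or more autofluorescence. If it repeats, it could reflect altered capping or better access to existing ligands. GSL-I binds both alpha-galactose and alpha-GalNAc, and human cells lack the usual alpha-Gal epitope, so think of GalNAc or blood group antigens if yours are human.

I'd run three independent cultures with matched vehicle controls, equal cell numbers and subsaturating lectin. Gate on live singlets, check forward scatter, and compare medians after subtracting each condition's unstained value. Keep calcium in the buffer, and include 200 mM lactose with ECL and 200 mM galactose with GSL-I as specificity controls. Add ConA too, since it should rise as hybrids accumulate.

If the GSL-I increase holds, the more galactose-selective B4 isolectin, with and without alpha-galactosidase treatment, will help identify the ligand. If neither alpha-galactose nor GalNAc explains it, check whether Endo H removes the increase, since GSL-I may cross-react with mannose-rich glycans, though that is unproven and may not apply to cells. Some residual PHA-L staining is normal at 48 hours, and extending to 72 may reduce it.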